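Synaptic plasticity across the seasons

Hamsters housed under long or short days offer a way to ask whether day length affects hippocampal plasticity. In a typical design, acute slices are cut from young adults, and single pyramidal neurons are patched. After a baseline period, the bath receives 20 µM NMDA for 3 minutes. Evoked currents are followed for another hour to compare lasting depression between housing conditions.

A slice retains NMDA after the supply stops. With magnesium block relieved by depolarization, this residue probably keeps channels conducting, and washing alone can leave some mature neurons irreversibly depolarized. Discarding them risks selecting hardy cells.

Therefore, follow NMDA without a gap by perfusing the antagonist APV, at 100 µM, for 5 minutes before washing. Prepare every bath solution with 1.3 mM magnesium and 1 mM ascorbate. Blockade after induction still permits lasting depression. The recipe comes from mice, and each ingredient's contribution is unknown, so check recovery and depression in preliminary hamster recordings.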